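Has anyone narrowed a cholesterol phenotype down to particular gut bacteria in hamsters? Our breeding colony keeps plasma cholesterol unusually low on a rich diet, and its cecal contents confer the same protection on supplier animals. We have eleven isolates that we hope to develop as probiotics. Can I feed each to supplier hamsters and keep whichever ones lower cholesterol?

You could end up discarding your best strain. Whole contents supply their own supporting species, while a single isolate may find none in supplier hamsters.

Use your protected colony instead. Find an antibiotic that durably removes protection while sparing part of the community, withdraw it, and add back one isolate per group. Include untreated and antibiotic-only colony animals, both given saline. Rank isolates by how far they move cholesterol from the antibiotic-only level toward the untreated level. This rests on limited mouse work, so first check that your pooled isolates restore protection.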